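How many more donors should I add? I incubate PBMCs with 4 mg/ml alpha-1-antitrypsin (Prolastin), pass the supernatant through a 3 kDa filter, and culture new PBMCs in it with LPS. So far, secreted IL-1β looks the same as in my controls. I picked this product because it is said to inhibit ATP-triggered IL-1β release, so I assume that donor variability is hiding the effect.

In this transfer assay, IL-1β suppression tracks how much of the antitrypsin carries a free thiol at Cys232. Prolastin has little, so a flat result is expected, and more donors would probably just estimate a near-zero effect more precisely. Zemaira is purified with a reducing step and has plenty. The ATP assay favours oxidized protein, which is why it pointed you the wrong way.

Pause recruitment and do the following.

1. Measure thiols by fluorimetry in buffer-exchanged samples of both products. Thiols per molecule equals blank-corrected thiol concentration divided by protein concentration, about 77 µM at your dose.
2. Treat cells with each for 30 minutes without serum, filter, and read filtrate thiols immediately. Expect several micromolar in an active filtrate, though no pass mark is established.
3. Compare the filtrates within donors, using 1 µg/ml LPS for six hours. Include untreated-cell, oxidized-protein and cell-free protein filtrates, all of which should be inactive.
4. Calculate donor numbers from that pilot, using the thiol-rich lot you intend to keep.

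The evidence is too thin to exclude a small Prolastin effect, so retain it as a comparator.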